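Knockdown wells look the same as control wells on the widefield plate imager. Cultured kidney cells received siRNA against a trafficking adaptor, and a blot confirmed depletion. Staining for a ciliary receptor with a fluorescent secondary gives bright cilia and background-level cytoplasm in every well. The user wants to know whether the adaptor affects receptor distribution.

Blank control cytoplasm cannot reveal a loss, and residual transport may still fill cilia. Restain with biotinylated secondary, then avidin-biotin-peroxidase complex, then fluorescent tyramide, washing between them. Tune development on control wells until cytoplasm clearly exceeds background without plateauing, and develop all wells identically. Verify specificity with receptor-depleted and no-primary wells. Score cytoplasm from this nonlinear stain in relative terms only, and score cilia from parallel wells with the original secondary. The benefit is not established for every target, so compare the two stains directly.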